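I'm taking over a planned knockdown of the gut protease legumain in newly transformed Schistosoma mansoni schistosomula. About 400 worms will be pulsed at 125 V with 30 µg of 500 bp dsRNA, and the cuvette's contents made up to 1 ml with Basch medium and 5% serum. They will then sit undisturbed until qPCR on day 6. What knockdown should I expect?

This looks like a plan that trusts one instant of treatment, which can disappoint when uptake really happens over the following days. In these worms, pulsing and washing can give just 0–15% knockdown in the gut and about 50% in the tegument, probably because silencing depends largely on swallowed dsRNA.

But that loss requires the dsRNA to be taken away, and ours all goes into the well. Thirty micrograms in 1 ml is a full soaking dose, present for six days, and soaking works with or without a pulse.

I'll run the plan as written and expect roughly 75% or more. Labs' results vary, so I'll check that figure in the scheduled qPCR against the usual irrelevant-dsRNA control.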